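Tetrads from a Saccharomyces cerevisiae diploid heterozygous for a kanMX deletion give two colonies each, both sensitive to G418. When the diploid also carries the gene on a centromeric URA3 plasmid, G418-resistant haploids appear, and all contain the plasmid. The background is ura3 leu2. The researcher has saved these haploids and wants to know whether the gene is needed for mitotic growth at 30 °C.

Calling this gene essential now could mistake a germination defect for an inability to divide. A spore becomes a colony only by doing both, so

P(colony) = P(germination) × P(continued growth, given germination).

Dissection measures the product, and the plasmid could rescue either factor. To measure the second alone, remove the gene from cells that are already dividing.

That requirement dictates the experiment. Take a haploid whose only intact copy is on the URA3 plasmid. Transform it separately with equal amounts of an empty centromeric LEU2 vector and the same vector carrying the gene. Grow transformants without leucine but with uracil, allowing the original plasmid to be lost. Plate dilutions with and without 5-FOA, which selects against URA3, and wait for slow colonies at 30 °C. Confirm plasmid loss and the absence of any intact gene in candidate nulls.

For each vector, calculate verified exchanges per viable cell plated. Germination no longer enters either frequency. Similar frequencies show that the gene is dispensable on this medium and provide the null that dissection missed. Exchange only with the gene present supports essentiality under these conditions. Very rare nulls may carry suppressors, while failure with both vectors leaves the question open.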